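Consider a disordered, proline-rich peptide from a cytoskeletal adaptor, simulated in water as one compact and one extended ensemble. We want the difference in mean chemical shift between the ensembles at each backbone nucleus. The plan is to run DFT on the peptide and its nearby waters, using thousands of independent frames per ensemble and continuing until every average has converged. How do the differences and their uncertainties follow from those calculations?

A nucleus experiences shielding that depends on both the peptide's geometry and the surrounding solvent. Water rearranges much faster than the NMR measurement, so a state's shift is an average over those surroundings.

With only about five snapshots per state, explicit waters remove most of the separation between very compact and very extended forms of such a peptide. That situation calls for empirical predictors, then continuum-only DFT, with a check both ways because results differ between labs. Here, however, the quantities compared are converged means over thousands of frames. The accidents of individual water arrangements average out, while the effect of hydrogen bonding remains. The waters therefore belong in the calculation.

1. For each frame, retain waters within 4 Å and surround the cluster with COSMO continuum at a dielectric constant of 78.4. Use the same functional and basis set throughout.

2. Convert each shielding σ to a shift using δ = σ(ref) − σ, with the reference calculated at the same level.

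3. For N equally weighted frames, the state's shift is the mean, m = Σδ/N.

4. The frame-to-frame variance is s² = Σ(δ − m)²/(N − 1). Since the frames are independent, the variance of the mean is s²/N. More frames thus sharpen the mean even though individual values remain scattered.

5. For ensembles A and B, the desired difference is Δ = mA − mB. The reference cancels in this subtraction.

6. Variances of independent means add, so the standard error is SE = √(sA²/NA + sB²/NB). An approximate 95% interval for sampling uncertainty is Δ ± 1.96 SE.

Proceed with the hydrated frames as planned, and report Δ and its interval for every backbone nucleus.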